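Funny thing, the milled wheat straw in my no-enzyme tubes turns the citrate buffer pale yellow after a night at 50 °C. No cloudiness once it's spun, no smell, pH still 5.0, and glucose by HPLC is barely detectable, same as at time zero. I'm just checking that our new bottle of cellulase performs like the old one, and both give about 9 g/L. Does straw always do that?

Yes, that's normal for straw. Warm buffer leaches out a little coloured material, mostly phenolics and other extractives. Your blanks show no glucose release or sign of contamination, and with both bottles giving about 9 g/L, the new one matches the old under these conditions. Go ahead and use it.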